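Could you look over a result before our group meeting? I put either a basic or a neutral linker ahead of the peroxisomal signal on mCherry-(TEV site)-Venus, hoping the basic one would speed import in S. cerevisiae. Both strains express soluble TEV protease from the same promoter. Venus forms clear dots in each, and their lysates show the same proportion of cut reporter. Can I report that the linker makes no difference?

Not yet. TEV probably travels into peroxisomes bound to the reporter and cuts there, so matching lysates can conceal a roughly tenfold difference in import before cleavage. That route is unproven, but you can test your linkers by locating mCherry, which stays cytosolic only when cutting comes first.

Image both strains confocally at one protease level that leaves measurable red signal in both compartments. Using the Venus dots as a mask, divide background-corrected mean peroxisomal mCherry by its cytosolic counterpart. The linker with the higher ratio imports faster.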